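Autometallography is a stain meant to reveal traces of metals such as mercury in brain sections. It's very sensitive, yet sections that stain negative often show metal by mass spectrometry, probably because the stain develops only certain inorganic deposits.

Universal influenza primers are meant to identify subtypes. Validated mainly on bird viruses, they can fail on pig swabs full of virus, probably because swine lineages match them poorly. In both cases, a test suited to some forms is being asked about all of them.

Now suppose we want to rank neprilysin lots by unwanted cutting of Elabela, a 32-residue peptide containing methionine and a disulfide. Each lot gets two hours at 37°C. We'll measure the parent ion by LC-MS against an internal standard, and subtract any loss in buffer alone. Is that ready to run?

Again we're watching one form to learn a total, so conversion will look like destruction. Our mass window is the stain, and oxidized Elabela is the metal left unstained. With neprilysin it can approach half the peptide in two hours. We could reject a lot that cuts nothing.

So change the method first. Oxidized full-length peptide hasn't been cleaved, and happily we need no second instrument to see it. Run full scans at the start and finish for each lot. Record m/z 662.1 and 664.8 beside 659.5, plus any further full-length forms, and rank on the normalized sum. Don't count on the buffer subtraction: oxidation may depend on the enzyme preparation, so measure it in every aliquot.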